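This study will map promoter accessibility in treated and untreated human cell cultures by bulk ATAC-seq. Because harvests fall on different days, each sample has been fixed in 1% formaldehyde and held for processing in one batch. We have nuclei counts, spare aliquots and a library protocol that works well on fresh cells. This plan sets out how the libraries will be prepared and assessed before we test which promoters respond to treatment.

The samples are crosslinked, whereas the protocol was written for native nuclei. Its 37 °C tagmentation would cost us promoter signal. A 55 °C reaction lowers transcription start site (TSS) enrichment in native nuclei, but raises it about 1.5-fold after fixation.

We therefore plan to tagment at 55 °C for 30 minutes without shaking, reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours, and purify. We accept slightly lower enhancer coverage and more mitochondrial reads in exchange.

Because the benefit is not established across cell types, spare aliquots will first be run at both temperatures. Three measures will be read together: TSS enrichment, defined as peak aggregate coverage near TSSs divided by coverage 2 kb away; the mitochondrial fraction; and the fraction of nuclear reads in a pooled peak set. The last responds little to temperature and cannot settle the choice alone.

Minimum depth will equal the required nuclear reads divided by one minus the mitochondrial fraction. Both groups will share one temperature, since it alters apparent motif accessibility.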